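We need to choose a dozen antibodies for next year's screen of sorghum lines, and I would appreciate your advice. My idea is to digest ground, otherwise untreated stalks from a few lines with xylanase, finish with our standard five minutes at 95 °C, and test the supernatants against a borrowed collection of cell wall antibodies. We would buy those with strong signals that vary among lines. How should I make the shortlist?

Build the shortlist from unheated liquid, or you may reject useful antibodies. Your heat step can remove much of the soluble arabinogalactan and rhamnogalacturonan-I signal from untreated grass, probably by precipitating protein-linked glycans. Those probes would then look uninformative in every line.

Cool the pilot digests on ice for 5 minutes and clarify them for 15 minutes at 4,000 × g and 4 °C. Filter cold (low-binding, 0.2 µm), snap-freeze in portions and keep at −80 °C. Coat freshly ice-thawed portions at a shared dilution.

Include enzyme-only blanks and replicated stalk-only incubations, some heated and some chilled. I cannot predict the loss in your sorghum, so allow heat only for antibody groups that read the same both ways.

Surviving xylanase could distort the choice too. Mix soluble xylan into clarified control and coat it with and without enzyme. If enzyme weakens binding, judge xylan probes on heated portions.

Then select antibodies that clearly exceed the blanks and vary more between lines than between replicates, and retain their validated handling for the screen.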